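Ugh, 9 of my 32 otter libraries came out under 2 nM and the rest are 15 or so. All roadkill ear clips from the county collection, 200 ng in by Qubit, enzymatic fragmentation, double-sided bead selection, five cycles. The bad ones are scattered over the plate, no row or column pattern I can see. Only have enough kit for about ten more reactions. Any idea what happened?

Most likely those nine started with degraded DNA, which is common in roadkill. Qubit counts short fragments too, so the input looks fine, but the enzyme cuts them shorter still and the size selection discards them. Less likely are inhibitors or EDTA in those extracts, or occasional bead loss.

Before using any more kit, run the nine extracts and three good ones on a gel or genomic TapeStation. If only the failures smear low, shorten or skip fragmentation as your kit allows, replace the double-sided selection with a single 0.8 to 0.9x cleanup, and use seven or eight cycles. If they're intact, bead-clean them into 10 mM Tris and repeat as before, taking care not to aspirate or overdry the beads. Try two first, which leaves enough for the other seven and one spare.

Run the weak libraries on a high-sensitivity tape too, as you may not need to remake them all. Any with a sensible size and little adapter dimer might be poolable as they are, so ask your core for its minimum. Otherwise, three or four more cycles with library primers and a separate high-fidelity mix will lift them without using prep reactions. That won't add complexity, so save your remakes for those needing deep coverage.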